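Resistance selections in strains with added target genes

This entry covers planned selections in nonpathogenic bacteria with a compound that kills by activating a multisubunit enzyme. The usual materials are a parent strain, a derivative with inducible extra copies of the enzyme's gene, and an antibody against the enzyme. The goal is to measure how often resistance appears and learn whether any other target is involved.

1. Plan for the single-copy frequency. Bacillus subtilis with two extra clpP copies still becomes acyldepsipeptide-resistant at about that frequency, with one copy mutated per clone, so multiplying per-copy frequencies greatly underestimates the yield.

2. Check your own system, since the effect isn't established elsewhere. Plate independent cultures of parent and induced derivative at the same multiple of each strain's minimal inhibitory concentration. Similar colony counts per viable cell mean masking has failed.

3. Blot with and without inducer and drug. Acyldepsipeptides induce native clpP far beyond the added copies, which drug-free samples miss.

4. Sequence every copy and promoter in each resistance class. Native clpP mutants resist most strongly and added-copy mutants less, so intermediate resistance need not involve another target.

Is this sure to give a selection free of known-target mutants? No. You can rely on these steps to reveal failed masking, unequal expression and mutated copies. Rebalancing expression is not an established fix, and any attempt needs step 2 repeated. Assign colonies to the known target until sequencing clears them.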